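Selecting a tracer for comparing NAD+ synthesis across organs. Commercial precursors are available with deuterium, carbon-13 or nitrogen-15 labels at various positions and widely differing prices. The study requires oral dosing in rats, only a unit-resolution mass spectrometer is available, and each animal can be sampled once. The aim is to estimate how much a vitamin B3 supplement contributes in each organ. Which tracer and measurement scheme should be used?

Use the supplement itself labeled in the pyridine ring, and measure labeled NAD+ by LC-MS. For nicotinamide, I would choose ring-d4, which is usually affordable at rat doses and easily distinguished at unit resolution. Avoid single labels, because natural NAD+ already has an M+1 peak about 25% of the main one, compared with about 1% at M+3.

1. Gavage the intended supplement dose, or start around 10 to 30 mg/kg in 5 mL/kg water. Standardize dietary B3, clock time and a four-hour fast.

2. After a small pilot, collect separate groups of four to six rats at about 1, 3, 8 and 24 hours. Include vehicle controls for baseline pools and natural isotope abundance.

3. Take plasma and freeze-clamp organs in a fixed order, flushing the gut first. Extract about 20 mg in cold 40:40:20 acetonitrile, methanol and water with 0.1 M formic acid, then promptly neutralize with ammonium bicarbonate.

4. Monitor each mass from m/z 664.1 to 668.1 in positive mode, using the 136 or 428 product if you have MS/MS. Correct for natural abundance and sum M+3 and M+4. Redox cycling removes one deuterium, so M+4 alone badly undercounts incorporation.

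5. Quantify against a well-separated internal standard, such as fully carbon-13-labeled NAD+ from yeast extract. Report labeled fraction, labeled amount per gram and per organ, and total NAD+, since label can replace existing NAD+ without enlarging the pool.

This measures the supplement's contribution. Absolute synthesis rates also require modeling against plasma precursor enrichment over time.

Pay for a tracer with at least three carbon-13 or nitrogen-15 atoms in the ring if you need to avoid deuterium loss. Avoid relying on amide nitrogen-15, which gut bacteria remove. For NR, labeling both ring and ribose is worthwhile only if you need to test intact incorporation. If the question concerns daily supplementation, give the tracer in food or water and sample at about three and seven days to check for a plateau.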